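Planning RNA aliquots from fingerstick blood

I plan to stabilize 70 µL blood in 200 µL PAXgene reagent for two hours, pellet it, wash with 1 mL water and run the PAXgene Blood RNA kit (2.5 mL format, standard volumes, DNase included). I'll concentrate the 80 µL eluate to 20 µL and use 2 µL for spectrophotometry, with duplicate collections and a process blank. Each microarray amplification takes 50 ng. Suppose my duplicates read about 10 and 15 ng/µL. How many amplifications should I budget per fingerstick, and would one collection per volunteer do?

I'll start with the arithmetic. After spectrophotometry, 18 µL remains, giving 180 ng at the lower reading and 270 ng at the higher. That is three and five complete amplifications, respectively.

Could the full-size buffers wash away so small a sample? The blood-to-reagent ratio matches the standard tube, and the RNA stays in a pellet and then on silica during the washes. Losing the tiny pellet is possible, but any such loss is already reflected in the final reading. The implied yield is roughly 3–4 µg per mL of blood, which is normal, so there is no sign of a serious recovery problem.

If I imagine running short despite good duplicates and a clean blank, I'd suspect that absorbance overstated the RNA. Concentration also enriches contaminants, and the blank cannot reveal blood-derived residue. However, DNase and column washing remove most of that, the blank covers reagent background, and the yield is plausible. The lower sample would need to be overstated by more than threefold to miss even one amplification, which is unlikely. An error of about 20% could cost the third reaction, so a fluorometric check on the pilot samples would be useful if that reaction matters.

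I'd budget three amplifications per fingerstick, with four or five from better collections, using about 3.3–5 µL each. One collection per volunteer should comfortably cover an array and a repeat. I'd take a second only if three or more reactions must be guaranteed, since volunteers with low white cell counts will yield less.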